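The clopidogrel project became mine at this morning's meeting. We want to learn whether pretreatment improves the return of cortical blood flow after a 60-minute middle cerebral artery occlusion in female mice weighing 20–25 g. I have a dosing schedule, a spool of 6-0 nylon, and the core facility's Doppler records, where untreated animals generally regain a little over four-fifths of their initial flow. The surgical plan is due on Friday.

I should coat each filament with about 5 µg of collagen before testing clopidogrel. Nylon alone is chiefly a mechanical obstacle, and our controls recover so well that an effective treatment could go unnoticed. Collagen's activation of platelets is meant to make the obstruction outlast the filament, leaving flow at something like a third of baseline.

I will cut 20 mm pieces, blunt them with heat, and mark and disinfect them while they are still bare, since those treatments could damage collagen. Their insertion ends will then get repeated dips in 1 mg/ml fibrillar aggregometry collagen, followed by air-drying. I cannot assume that our gelatin or soluble culture collagen would activate platelets as well.

I must work out the dips and coated length myself. Load equals dry mass gained divided by filament count, so a microbalance should show about 100 µg extra for twenty pieces. Once it does, I will lock the routine, recheck tip sizes, and store the pieces dry. Our flushes will be free of heparin.

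The first mice will all receive vehicle, with coated or uncoated filaments matched for diameter. Taking flow as 100 × signal / preocclusion baseline, I will require less than 20%, withdraw after an hour, and record for a second hour. I want a persistent shortfall in the coated group. If it rebounds almost fully, I will examine collagen activity and loading. If mortality is too high, I will reduce the load.

The pilot's variability will determine the main study's size. I will exclude perforations and unsuccessful occlusions, while poor reflow by itself stays in as an outcome. Swelling-corrected infarct volumes and neurological scores at 48 hours will show whether better flow matters.

Friday's plan should also admit that the evidence is early. Cerebral thrombi remain unconfirmed, and clopidogrel is not a validated positive control here.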